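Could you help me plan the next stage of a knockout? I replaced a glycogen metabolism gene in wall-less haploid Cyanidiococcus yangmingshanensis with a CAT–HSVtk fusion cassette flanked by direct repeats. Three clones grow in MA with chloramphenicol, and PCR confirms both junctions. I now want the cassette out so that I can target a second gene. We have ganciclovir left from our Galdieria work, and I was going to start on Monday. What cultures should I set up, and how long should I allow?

Order 5-fluoro-2′-deoxyuridine (5-FdU, or floxuridine) before you start. Ganciclovir works in Galdieria partita, but it only slightly inhibits Cyanidiococcus expressing CAT–HSVtk, for reasons that remain unknown. Recombination between your repeats is rare, so cells that keep the cassette and continue dividing can swamp those you want. HSVtk converts 5-FdU to 5-FdUMP, which inhibits thymidylate synthase and kills the carriers. Check the name when ordering, because 5-fluorouracil and 5-fluoroorotic acid are different compounds.

1. Move your knockout cells into liquid MA containing 10 µg/mL 5-FdU, about 41 µM. Leave out chloramphenicol, since the cells you want will have lost their resistance.
2. Alongside this culture, grow the knockout without 5-FdU, and wild type both with and without it. The recommended dose and timing come from one haploid background, so if your strain is untested, include twofold steps such as 2.5, 5, 10, 20 and 40 µg/mL.
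3. Examine everything on day 7. Choose a dose at which most knockout cells are dead while wild type survives. If all doses merely slow growth, try another HSVtk substrate before giving up on the cassette.
4. Return the treated knockout culture to the incubator, however dead it looks. Recombinants should grow out at about day 21.
5. Isolate clones and run two PCRs. Flanking primers should give the shorter product predicted for excision, and cassette-specific primers should give none.
6. Confirm that each clone is sensitive to chloramphenicol again. A mutation in HSVtk could let a cell survive with the cassette still in place, which would ruin selection in your second transformation.

Allow about three weeks for outgrowth, plus time for cloning and verification. Keep the ganciclovir for Galdieria, where there is no reason to change drugs.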